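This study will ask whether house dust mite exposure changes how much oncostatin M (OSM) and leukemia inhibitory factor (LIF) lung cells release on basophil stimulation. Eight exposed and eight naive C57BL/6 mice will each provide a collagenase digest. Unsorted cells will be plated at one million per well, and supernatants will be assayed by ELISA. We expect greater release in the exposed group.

The stimulus will be MAR-1 (anti-FcεRIα) at 1 µg/mL, which works in both naive and mite-exposed lung. Ba13 (anti-CD200R3) at that concentration leaves IL-4, OSM and LIF at control levels in naive digests, and could make our reference group appear incapable of responding.

Because findings vary among laboratories, setup will include one digest divided among MAR-1, Ba13 at 1 µg/mL and a higher dose, and matched isotypes.

All supernatants will be harvested at 3 hours. By 24 hours, background has risen and LIF is no longer elevated.

Each mouse will contribute its own unstimulated and isotype wells, since mite exposure can raise basal OSM. IL-4 above isotype will indicate activation. For each cytokine, we will calculate induced release as the MAR-1 concentration minus the isotype concentration, and report it alongside flow counts of basophils and mast cells.

Assigning release to basophils would require depletion or purification. The primary outcome will therefore be the group difference in induced release from whole digests, with the mouse as the unit of analysis.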